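When does a quality standard throw away good data? Proton currents are usually accepted only if they are sizeable and reverse at the expected voltage. Certain small immune cells from tumours have currents so slight that leak around the electrode distorts the reversal, and many sound recordings would probably fail.

Counting mammary progenitors by the organoids they grow has a similar weakness. Some make clones too small to see, and their wells are called empty, although replating the contents yields colonies. Both standards were drawn from conspicuous examples, so their mistakes fall on real cases of another sort.

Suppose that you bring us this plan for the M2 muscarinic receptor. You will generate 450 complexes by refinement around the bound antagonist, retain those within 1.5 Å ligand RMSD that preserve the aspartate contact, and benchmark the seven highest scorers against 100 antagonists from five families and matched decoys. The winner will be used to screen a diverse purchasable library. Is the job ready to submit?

The retention step sets its standard from one conspicuous example, the crystal complex. Models that depart from it are dropped like the faint recordings, and the benchmark, which could reveal their worth as replating does for a well, never sees them. You could end up with a weaker receptor and miss whole families of hits.

How well a ligand reproduces its crystal pose is an unreliable guide to how its pocket screens. The best model can have a flipped ligand or lack the canonical contact, probably because the resulting cavity accommodates other actives. A near-native model can fall below the starting structure. Odd poses aren't known to be better as a rule, so they need testing too.

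Before submitting, delete both retention criteria. Take about 25 complexes by equally weighted, normalized docking and protein-quality scores. Group them by interaction fingerprint, beginning with a Jaccard cutoff of 0.6, and benchmark the leader of every group, singletons too. Add the unrefined crystal, compare each family's enrichment at 1%, 5% and 10% of the library, and verify your choice on held-out antagonists.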